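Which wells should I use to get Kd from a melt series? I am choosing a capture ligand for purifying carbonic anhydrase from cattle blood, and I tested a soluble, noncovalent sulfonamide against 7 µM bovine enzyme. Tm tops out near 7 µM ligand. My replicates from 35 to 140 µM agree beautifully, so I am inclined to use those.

Thermal shifts arise because ligand binds the folded protein and so opposes unfolding. At equilibrium, extra free ligand keeps raising Tm even after the sites are full. Reversible picomolar ligands sometimes level off at 1:1 instead, conceivably because they let go too slowly for the heating ramp. Your high doses are reproducible, but the Kd they imply simply grows with the amount you added.

Use the blank and the first saturated well. Locate that well with closely spaced doses from 0.5 to 2 equivalents of carefully measured active protein. Calculate the unfolding constant Ku at its Tm from the unliganded protein's unfolding parameters. Then Kd = Lt/(Ku − 1) − Pt/(2Ku), with total ligand Lt and total protein Pt. A van 't Hoff correction brings this to your working temperature.

Support for this shortcut comes from a different carbonic anhydrase and is limited, so run both pH 7 and the weaker-binding pH 5, each with its own unfolding parameters. Compare Kd/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))], where the pKa values are those of the sulfonamide and zinc-bound water. A match within roughly twofold supports your number.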